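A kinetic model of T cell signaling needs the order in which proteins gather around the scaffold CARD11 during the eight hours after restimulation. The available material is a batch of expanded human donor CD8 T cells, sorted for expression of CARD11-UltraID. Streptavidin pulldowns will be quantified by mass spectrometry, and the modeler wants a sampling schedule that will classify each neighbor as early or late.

For each protein, approximate the recovered signal as S = B + k × P × t. Here B is background, k is the effective labeling rate, P is the average amount near the bait, and t is labeling time.

Ordering arrivals requires changes in P, which are visible only when k × P × t exceeds the noise in B. In cell lines, 50 µM biotin for 10 minutes usually suffices. In expanded primary T cells it can leave S indistinguishable from B, so the model would fit background.

Lowering B through biotin starvation risks stressing the cells, so keep normal medium. That leaves increasing k through dose, and lengthening t. The starting point is 500 µM for 16 hours, but that duration averages away the order.

Therefore give separate cultures 500 µM during hours 0–2, 2–4, 4–6 and 6–8, washing and harvesting as each window closes. Compare each with matched inert-fusion, no-added-biotin and total-lysate samples. Arrivals within one window remain unresolved. The shortest workable window is unknown, so verify two-hour labeling by blot first.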